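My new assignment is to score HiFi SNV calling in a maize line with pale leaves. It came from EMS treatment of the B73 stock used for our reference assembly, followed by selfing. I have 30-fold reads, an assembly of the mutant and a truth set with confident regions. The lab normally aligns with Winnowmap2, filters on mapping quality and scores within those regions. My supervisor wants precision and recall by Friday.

I'll run the lab's usual pipeline and score it in the usual way. Maize would give me pause if the line differed structurally from the reference. Then reads from unrepresented sequence could land confidently on related repeats, filling even trusted regions with false SNVs. I would favor minimap2 in that situation, and test for the problem by filtering simulated reads according to their source.

This mutant, though, descends from the reference stock itself, and EMS mainly causes point substitutions. Essentially every read has a proper home. What remains is ordinary ambiguity between repeat copies, which repeat-aware alignment, mapping quality and the mask are designed to handle. I have no grounds for changing aligners or spending the week on simulations.

So I'll align with Winnowmap2, apply our standard filters, and compare the calls with the truth set inside the confident regions. Precision P is the fraction of calls that are true, and recall R is the fraction of true variants recovered. Friday's report will give both, along with F1 = 2PR/(P+R) and the share of the genome scored.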